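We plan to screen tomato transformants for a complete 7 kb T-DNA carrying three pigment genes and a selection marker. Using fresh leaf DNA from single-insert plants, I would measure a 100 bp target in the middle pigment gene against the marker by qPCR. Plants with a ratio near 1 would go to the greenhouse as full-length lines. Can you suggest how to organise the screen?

Your 100 bp target is standing in for 7 kb, and T-DNA truncations vary in position. A plant can lose an outer gene while that ratio stays at 1, because only damage that interrupts an amplicon registers. Cover the insert with overlapping 1–2 kb amplicons, give each a standard curve, and divide each by the marker. Set cutoffs with intact plasmid in tomato DNA. How much this recovers in your plants needs checking, so validate against junction sequencing on a subset. Then advance only the lines in which no ratio drops.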